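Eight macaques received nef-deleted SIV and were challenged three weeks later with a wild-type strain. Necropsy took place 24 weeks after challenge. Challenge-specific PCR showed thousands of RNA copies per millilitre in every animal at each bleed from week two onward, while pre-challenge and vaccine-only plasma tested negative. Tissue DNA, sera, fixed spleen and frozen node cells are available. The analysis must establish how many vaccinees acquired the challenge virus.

Infection status will be assigned directly from strain-specific PCR. That approach can undercount infections when vaccinees test negative months after challenge, because virus may have entered and then been suppressed or cleared. Such animals need Nef-specific T cell testing and wild-type Nef staining. Here every animal had sustained challenge viraemia, so there is no negative result to resolve, and those assays could not change any assignment.

We will verify extraction and no-template controls for each run and confirm positivity on separate bleeds. The negative pre-challenge and vaccine-only samples support the assay's ability to distinguish the strains. Subject to those routine checks, all eight animals will be reported as overtly superinfected, with an exact binomial confidence interval for the proportion.

Peak and terminal plasma loads will be summarised on a log scale. Tissue DNA and the change in anti-p27 titre will be presented as corroboration, although an unchanged titre will not reverse a call. The spleen blocks and node cells will remain in storage.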